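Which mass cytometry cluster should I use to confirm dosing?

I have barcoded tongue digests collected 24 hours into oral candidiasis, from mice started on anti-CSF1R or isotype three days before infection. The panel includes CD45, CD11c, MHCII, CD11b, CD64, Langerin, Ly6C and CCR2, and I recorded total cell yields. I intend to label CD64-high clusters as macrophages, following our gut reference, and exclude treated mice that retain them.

Best answer: That would exclude successfully treated mice. In infected tongue, blockade this brief removes Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells persist at roughly control levels. Your gut labels also fail, because these dendritic cells are CD64-high.

Annotate CD11c⁺MHCII⁺ clusters by Langerin and CD11b, and separate Ly6C⁺CCR2⁺ recruits. Multiply each cluster's share of all live cells by the live yield, then compare with infected isotype mice. Loss of the Langerin⁺ clusters confirms dosing. Evidence for this pattern is limited, so check the other clusters for partial losses too.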